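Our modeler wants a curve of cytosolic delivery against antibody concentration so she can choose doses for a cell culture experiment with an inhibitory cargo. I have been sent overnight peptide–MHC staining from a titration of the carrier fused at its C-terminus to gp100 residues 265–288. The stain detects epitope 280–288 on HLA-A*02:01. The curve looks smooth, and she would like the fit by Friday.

I cannot fit this as delivery yet. The fusion terminates exactly where the epitope does, so it can load HLA from the medium, and that could be most of the signal. I need a new titration with native sequence through about 301–304. This tail blocks outside loading while remaining removable in the cytosol, which tails under seven residues may not be. Since the lengths are borrowed from another epitope, I will screen several and titrate the strongest that stains after 18 hours at 37 °C but not after 3 hours at 4 °C.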